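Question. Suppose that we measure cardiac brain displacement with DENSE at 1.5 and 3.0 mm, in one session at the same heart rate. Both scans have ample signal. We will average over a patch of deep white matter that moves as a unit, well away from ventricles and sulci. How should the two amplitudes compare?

Model answer. A change in pulse could alter the amplitude, but heart rate is matched.

The notable feature is that motion much smaller than a voxel is measured on two different grids. When an estimator infers motion from changing brightness, fluctuations in voxels containing two materials may be counted as movement. This is the suspected reason why phase-based optical flow on brain cine can overestimate displacement above about 1.8 mm, even with matrix and smoothing matched.

That route requires an inference from brightness, and there is none here. DENSE writes displacement directly into the phase of the MR signal. Nor do these voxels mix differently moving materials, so a large one holds the same displacement as a small one.

Expect agreement within noise. Convert phase to displacement as usual, average over the patch, and compare the values without any adjustment for voxel size.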